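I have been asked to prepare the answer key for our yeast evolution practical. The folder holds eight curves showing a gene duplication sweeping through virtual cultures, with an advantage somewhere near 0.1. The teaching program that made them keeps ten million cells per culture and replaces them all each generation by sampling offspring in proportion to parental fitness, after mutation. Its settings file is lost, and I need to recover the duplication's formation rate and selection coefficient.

These curves arise from repeated rounds of mutation, selection and random sampling. The steepness mostly tells me s, and the timing of the rise then tells me the rate.

That dependence on timing makes me pause. When a sweep this strong comes from a chemostat, a Wright–Fisher fit overstates the rate roughly three- to fivefold while looking excellent. It leaves out overlapping generations, nutrient-dependent growth and start-up.

But these cultures have a fixed size and are replaced wholesale each generation. None of those omitted features exists here. The program is itself a Wright–Fisher process, so the ordinary fit is the right one.

I will set N to ten million, convert ancestors to carriers at rate μ, weight carriers by 1 + s, and sample the next generation. I will fit each curve separately with broad log-uniform priors on μ and s, then check that simulations from the posterior resemble the curves. The estimates and credible intervals go into the key as they stand. Dividing by four would only make the rate too low.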